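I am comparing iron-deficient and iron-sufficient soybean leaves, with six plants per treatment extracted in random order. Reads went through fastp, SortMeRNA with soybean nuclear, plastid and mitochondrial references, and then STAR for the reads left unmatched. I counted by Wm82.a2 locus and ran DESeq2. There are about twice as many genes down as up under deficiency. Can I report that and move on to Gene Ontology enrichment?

Yes, you can. An uneven Wm82.a2 list deserves a moment's thought because that annotation treats dozens of ribosomal DNA segments as genes. When unequal amounts of residual rRNA reach the count table, those entries can pass the usual filters together and swell one direction. Your SortMeRNA step removed nuclear and organellar rRNA reads before alignment, so the reads that would drive such a block are already gone.

Proceed with the ordinary analysis. Look at the sample PCA and the MA plot for outliers or poor normalization. Report the numbers up and down, together with your adjusted P and fold-change thresholds. Test the two directions separately for enrichment, using as background the genes that were expressed well enough to be tested. Account for gene length, for example with goseq, and correct the term P values by the Benjamini-Hochberg method. Finally, read through the genes behind the leading terms, since related terms often share members. Nothing requires a nutrient response to be symmetrical, and you can interpret the excess of decreases biologically.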